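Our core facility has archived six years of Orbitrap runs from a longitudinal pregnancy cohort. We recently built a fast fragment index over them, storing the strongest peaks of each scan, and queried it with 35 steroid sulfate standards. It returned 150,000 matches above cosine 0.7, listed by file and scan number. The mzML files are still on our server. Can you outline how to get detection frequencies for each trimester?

Your index is good for finding candidates, but the mzML files must decide which ones count. Storing only strong peaks discards evidence against a match, and steroid sulfates already resemble one another through their dominant sulfate fragments. Frequencies taken straight from the index could be several times too high, however good a handful of mirror plots look.

1. Extract the full peak list for every match by scan number, and put unreadable scans aside.

2. Apply the same intensity scaling to standard and sample. Give each peak at most one partner within 0.02 Da.

3. Compute a new cosine, Σ(aᵢbᵢ)/√(Σa² × Σb²). The products use partnered intensities, while the squared sums also include every unpartnered peak. This is what exposes poor matches.

4. Begin by accepting values above 0.7 with three or more partnered ions. Examine borderline cases to tune these limits, and judge two-ion spectra by eye.

5. Tabulate survival separately for each standard, since the loss in your archive is unknown and may be uneven.

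6. Now add trimester labels and calculate the fraction of samples with an accepted match. These detections remain putative, particularly among isomers.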